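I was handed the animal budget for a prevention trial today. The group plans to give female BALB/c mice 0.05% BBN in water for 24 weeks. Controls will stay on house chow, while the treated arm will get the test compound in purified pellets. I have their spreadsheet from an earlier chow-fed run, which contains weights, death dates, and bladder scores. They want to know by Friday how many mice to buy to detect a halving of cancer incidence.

Bladder scores capture little of the cancer in chow-fed BALB/c females at this dose. Around 85–90% of evaluable mice should have renal pelvic or ureteral carcinoma by weeks 17–20, against under a fifth with bladder cancer. The spreadsheet would therefore give me a baseline for the wrong organ. Any wasting and early deaths in it probably reflect invasive upper tract disease, although I need histology and drinking records to check.

I will propose upper tract incidence near week 17 as the outcome. That requires sections of both renal pelves and both full ureters from everyone, including animals found dead, with bladders scored separately. Each positive mouse counts once.

Both arms also need the same base chow. Purified pellets alone might suppress upper tract tumors and make the compound look effective, and no sample size would fix that.

I will provisionally power for 85% versus about 43%, then multiply by 1.5 in case a third cannot be evaluated. The baseline is thinly supported, so I want a pilot here before we place the full order.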